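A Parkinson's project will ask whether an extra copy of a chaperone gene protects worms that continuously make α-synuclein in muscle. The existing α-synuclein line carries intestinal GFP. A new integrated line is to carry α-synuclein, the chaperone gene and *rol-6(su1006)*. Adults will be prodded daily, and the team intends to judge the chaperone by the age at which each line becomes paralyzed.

**What goes into each paralysis curve?**

An array drives protein production, muscle function declines, and someone decides when each worm has stopped responding. Here the lines would differ in marker, copy number and insertion site as well as in the chaperone, and any of these might move the curve.

**Is there reason to doubt that the marker is neutral?**

Yes. In the temperature-inducible muscle Aβ assay, Rollers paralyze later than intestinal GFP strains with the same construct, so they can appear protected. That pattern is anecdotal and unexplained. Whether it carries over to α-synuclein is an open question, so the team can assume neither a delay nor its absence.

**What should the team do?**

Above all, it should build the new line with the reference's GFP marker, which costs little now. It should then score the pair together repeatedly and immunoblot for α-synuclein, normalized to total protein, because unequal expression would still confound the result. An independent pair of Roller lines provides the final check. The team should claim protection if the chaperone delays paralysis in both pairs at comparable α-synuclein levels.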